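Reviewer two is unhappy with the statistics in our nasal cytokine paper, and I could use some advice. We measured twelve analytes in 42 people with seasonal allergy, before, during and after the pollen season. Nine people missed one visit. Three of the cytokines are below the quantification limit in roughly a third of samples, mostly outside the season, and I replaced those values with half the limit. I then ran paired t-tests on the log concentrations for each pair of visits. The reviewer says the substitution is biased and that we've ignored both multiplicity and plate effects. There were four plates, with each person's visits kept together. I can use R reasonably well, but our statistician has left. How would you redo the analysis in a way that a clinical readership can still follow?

I'd fit one mixed model per analyte on the log concentrations, with visit and plate as fixed effects and a random intercept for person. In lmerTest that is lmer(log(conc) ~ visit + plate + (1 | id)), with visit and plate coded as factors. This keeps all 42 people, assuming the missed visits weren't driven by unmeasured values, so check whether anyone stayed away because of symptoms.

The reviewer is right about substitution, which can distort both the seasonal change and its variance when a third of values are low. For those three cytokines, fit the same model with those values treated as left-censored, meaning known only to lie below the limit. GLMMadaptive does this with its censored.normal family. Enter the log of the limit, plate-specific if it varied, with a censoring indicator. If nearly all off-season values are censored, the fold change will be unstable, so lead with the percentage quantifiable and compare paired visits with an exact McNemar test.

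For multiplicity, take one overall test of visit per analyte and apply Holm's correction across the twelve. Benjamini-Hochberg is a reasonable alternative if the paper is explicitly exploratory, but choose before seeing the results. Then report during versus before and after versus before as geometric mean ratios with 95% confidence intervals, stating that the intervals are unadjusted. The emmeans package gives you these contrasts.

Plate is the easiest criticism to answer. Keeping each person's visits together means plate shifts largely cancel in within-person comparisons, so say that and expect the adjustment to change little.

For clinicians, show one forest plot of fold changes, plus a table of adjusted p-values and the percentage below the limit at each visit. A result then reads as "concentrations were X times higher during the season". Check the residual plots, put the original analysis and a complete-case version in the supplement, and tell the reviewer plainly whether any conclusions changed.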